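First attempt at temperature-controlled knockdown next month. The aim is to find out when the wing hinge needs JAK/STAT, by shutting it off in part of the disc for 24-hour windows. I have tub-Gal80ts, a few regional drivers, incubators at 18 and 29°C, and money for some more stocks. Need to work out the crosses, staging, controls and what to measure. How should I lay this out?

I'd build a stock carrying en-Gal4, UAS-RFP and tub-Gal80ts, and cross it to UAS-domeΔCYT with 10xSTAT-GFP. This dominant-negative receptor traps Upd, whereas Stat92E or dome RNAi can raise upd expression and overstimulate neighbouring cells. Its block may be milder, so buy both hairpins for confirmation, and the destabilised reporter if possible. Add ci-Gal4 too, since posterior cells particularly need JAK/STAT to survive and cycle. Start now, as combining stocks can take over a month, and use Tb-marked balancers so you can genotype larvae.

Collect eggs for four to six hours, keep about 40 larvae per vial at 18°C, and shift separate cohorts to 29°C for 24 hours at roughly days 4, 5, 6, 7 and 8. Development takes about twice as long at 18°C as at 25°C, so confirm stages by mouth hooks and spiracles.

Pilot the kinetics first, checking the reporter in both compartments 12, 24 and 36 hours after shifting, and again after returning to 18°C. Inhibition starts and recovers slowly, especially with RNAi, so your effective window will lag and may need lengthening. A water bath sharpens the shifts.

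Run UAS-lacZ (white RNAi for hairpins) through every shift, plus experimental animals kept at 18°C for leakiness and at 29°C from early larval life for the full phenotype. Compare against those separate controls, because the untargeted compartment may respond too.

Dissect 10 to 15 larvae straight after each window for reporter activity, Dcp-1 and EdU. Return the rest to 18°C, then score hinge area and folds at wandering using Zfh2 and Wg, followed by adult hinge shape and wing posture.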